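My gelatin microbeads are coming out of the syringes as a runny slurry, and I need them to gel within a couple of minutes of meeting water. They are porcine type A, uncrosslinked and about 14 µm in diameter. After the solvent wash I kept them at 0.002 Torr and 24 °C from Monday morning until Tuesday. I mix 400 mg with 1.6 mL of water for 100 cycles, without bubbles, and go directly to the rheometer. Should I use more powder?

The day at 0.002 Torr is the likely culprit. Such a strong vacuum makes beads slow to wet even at room temperature, and shear cannot join them until they hydrate. Keep your concentration. Dry the next batch in a thin, ventilated layer at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours, then seal it at stable mass without any vacuum. A 20 µL water drop should sink in within about a second. Give Tuesday's powder an hour in water before mixing. If its stiffness recovers, delayed hydration was responsible.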